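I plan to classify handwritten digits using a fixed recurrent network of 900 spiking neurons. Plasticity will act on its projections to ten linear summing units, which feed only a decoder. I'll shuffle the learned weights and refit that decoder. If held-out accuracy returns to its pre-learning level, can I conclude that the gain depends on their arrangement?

Best answer: It is reasonable to ask whether scrambling removes anything besides its target, since a second casualty would inflate the first one's importance. With learned recurrent inhibition, shuffling can leave some cells poorly restrained, probably destabilising activity. Decoding then collapses even where random wiring at the right balance would have sufficed.

That requires the shuffled weights to influence the network's dynamics. Yours sit downstream and send nothing back, so the recurrent spikes stay identical, and linear sums have no firing regime to upset. All you change is which neurons each unit weighs heavily.

So yes, that result would support your conclusion. Run the ordinary shuffle and report the drop across seeds.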